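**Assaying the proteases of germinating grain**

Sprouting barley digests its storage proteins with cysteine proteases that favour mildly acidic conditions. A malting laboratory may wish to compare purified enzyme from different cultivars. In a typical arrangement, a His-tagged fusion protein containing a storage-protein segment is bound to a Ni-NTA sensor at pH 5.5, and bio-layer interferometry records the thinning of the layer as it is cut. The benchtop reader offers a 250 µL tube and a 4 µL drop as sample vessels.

The choice of vessel largely determines whether the trace can be trusted. Mild acid loosens histidine from nickel, and a sensor standing in a tube sheds a few percent of its load each minute without any enzyme. An all-tube assay therefore exaggerates activity. In the drop this net shedding all but disappears, while severed, untagged pieces still depart. Local rebinding is the probable, though untested, reason.

Use the same chelator-free buffer throughout, shaking at 2200 rpm.

1. Take a 30-second baseline in a tube.
2. Saturate the sensor from a drop of substrate, starting with 14 µM for 60 seconds.
3. Clear surplus protein in a tube for 60 seconds, even if the signal is still sinking at the end.
4. Transfer to a fresh buffer drop for 30 seconds. After a brief shift, the trace should be horizontal.
5. Substitute a drop of barley enzyme, and report the downward slope from about 2 to 10 seconds, less that of a drop blank.

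Experience covers few substrates and only high-salt buffer, so first establish that your own blank holds steady. Evaporation limits each drop to about five minutes.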